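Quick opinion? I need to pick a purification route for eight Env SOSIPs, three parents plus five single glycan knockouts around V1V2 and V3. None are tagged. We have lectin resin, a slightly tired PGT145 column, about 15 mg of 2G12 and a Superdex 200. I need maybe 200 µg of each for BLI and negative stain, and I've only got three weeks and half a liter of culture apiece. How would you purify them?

I'd use lectin followed by the Superdex 200 for all eight. Your knockouts could compromise either antibody column, since PGT145 needs N160 and 2G12 depends on N332, N295 and their neighbors. One route also keeps the BLI comparisons fair.

Assuming it's Galanthus lectin, load filtered supernatant slowly over 1 to 2 mL of resin, wash with buffer containing 0.5 M NaCl, and elute with 1 M methyl mannoside. Concentrate, run SEC in TBS, and pool only the center of the trimer peak. Use separate resin for each construct if you can, to avoid carryover. You need 0.4 mg/L recovered, which is realistic for decent expressers. Transfect everything now, with furin, and harvest around day six, leaving time for one repeat.

The catch is that lectin also captures non-native trimers, which SEC won't resolve, so stain each prep straight away. Watch any N156 knockout closely, since that glycan stabilizes the apex and some mutants give more non-native particles and bind PGT145 poorly. If a prep looks poor, pass it over immobilized F105, if you can borrow some, and keep the flow-through. Otherwise, polish it on PGT145 if it still binds by BLI, eluting with 3 M MgCl2 and exchanging promptly. Treat its parent identically, and test that tired column with a parent first.

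I'd only couple the 2G12 if lectin gives dirty preps and the affected constructs retain its epitope. Save all your flow-throughs until you know the yields.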